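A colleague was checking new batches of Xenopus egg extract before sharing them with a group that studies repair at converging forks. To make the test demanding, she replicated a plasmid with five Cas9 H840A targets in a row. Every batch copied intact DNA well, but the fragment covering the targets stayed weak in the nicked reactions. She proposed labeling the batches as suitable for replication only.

Retest the batches on nicks that carry no enzyme. A row of five Cas9 targets can prevent completion even in good extract, perhaps because the protein stays bound, so her test could fail every batch.

She should alternate six tet operators with five same-strand Nb.BsmI sites in a 23 bp repeat, nick the plasmid, and gel-purify it. Tet repressor, prebound for an hour and also added to the extract, keeps the nicks open. Leaving it out provides the no-collapse control.

Early uncut samples give the collapsed fraction, f = 2L/(L + C), where L and C are linear and circular monomer signals. She should then extract two-hour samples with phenol–chloroform, digest them, and normalize the array fragment, including slightly shortened forms, to a control fragment and the repressor-free reaction. A batch shows repair if it exceeds 1 − f/2 after adjustment for replication efficiency. With nearly complete collapse, failure leaves about half the control signal, whereas competent extract should approach the full amount.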